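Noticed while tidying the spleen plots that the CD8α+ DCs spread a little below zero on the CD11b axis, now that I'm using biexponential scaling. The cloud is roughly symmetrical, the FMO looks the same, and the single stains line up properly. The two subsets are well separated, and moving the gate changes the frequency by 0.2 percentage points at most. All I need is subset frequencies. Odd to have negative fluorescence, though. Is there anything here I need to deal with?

No, there is nothing to fix. The negative values appear because baseline subtraction and compensation are applied to measurements that contain random noise. Cells with little or no CD11b signal therefore scatter on both sides of zero. A log axis piles those events against the edge, whereas biexponential scaling lets you see them.

A symmetrical cloud, a matching FMO and properly aligned single stains are what you would expect with correct compensation, and a shift of 0.2 percentage points is negligible for well-separated subsets.

Leave the compensation as it is, make sure the gate extends far enough below zero to include the whole cloud, and use the same scaling across samples. You can go ahead and report the frequencies.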